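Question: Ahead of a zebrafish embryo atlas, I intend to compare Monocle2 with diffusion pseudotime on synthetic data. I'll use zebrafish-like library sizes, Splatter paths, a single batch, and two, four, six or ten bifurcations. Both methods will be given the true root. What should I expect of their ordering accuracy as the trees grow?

Best answer: A misplaced root is the familiar way to ruin pseudotime, but you're supplying the right one.

Think instead about whether the data will match the answer key. When a model adds parts without keeping them clear of existing ones, larger models contain more accidental contacts, and an analysis that trusts proximity gets blamed for finding them.

I'd therefore suspect that your bigger trees will mislead. Monocle2 will probably fall further than diffusion pseudotime, though that direction comes from limited experience with mostly default settings. You could wrongly decide that it can't manage an embryo's many lineages.

Splatter's paths mode brings non-adjacent segments together more often as it branches, so measure that before interpreting any gap. One unvalidated option is the fraction of nearest-neighbour edges linking branches that share no branchpoint, calculated in normalized expression and in both embeddings. Compare the methods at levels where it's low, then repeat with another simulator, checked identically. A gap found only in tangled trees shows tolerance of overlap, which matters only if your embryos have similar geometry.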